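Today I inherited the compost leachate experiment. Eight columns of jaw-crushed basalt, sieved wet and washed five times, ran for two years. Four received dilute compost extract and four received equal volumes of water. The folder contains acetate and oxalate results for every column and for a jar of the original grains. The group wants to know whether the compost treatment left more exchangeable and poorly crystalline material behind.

My instinct is to subtract the jar, but fresh basalt can out-yield weathered basalt despite all that washing. Crushing probably creates reactive surfaces, which the jar kept and the columns gradually lost. I could get a negative answer even if new solids formed. The water columns were leached just as long, so I will calculate compost mean minus water mean for each element and reagent, with a confidence interval. I will list the jar values alongside, label everything acetate-extractable or oxalate-extractable, and claim only a relative effect on those pools.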